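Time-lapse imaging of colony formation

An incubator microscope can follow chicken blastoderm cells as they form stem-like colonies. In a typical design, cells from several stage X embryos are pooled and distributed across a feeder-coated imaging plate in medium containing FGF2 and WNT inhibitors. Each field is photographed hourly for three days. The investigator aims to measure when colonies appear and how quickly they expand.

The feeder largely determines what the camera records. On customary primary mouse embryonic fibroblasts, most of these cells differentiate, and pooling embryos does not remove that problem. STO mouse fibroblasts make successful derivation several times more likely.

Therefore, lay down mitotically inactivated STO on gelatin one day beforehand. Seed the chicken cells with IWR-1, XAV-939 and 4 ng/mL FGF2, renewing the medium daily. Image early cultures, since maintenance is brief. Support for this choice comes from a single laboratory, so verify colony formation in your own imaging plates first.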